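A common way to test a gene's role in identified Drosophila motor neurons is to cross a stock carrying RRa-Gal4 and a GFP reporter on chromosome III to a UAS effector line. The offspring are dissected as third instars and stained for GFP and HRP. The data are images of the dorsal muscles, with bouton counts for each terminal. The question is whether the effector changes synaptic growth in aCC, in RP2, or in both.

Start from what each larva inherits. Call the driver-GFP chromosome D and the effector U. A D/D parent passes on one D, so an ordinary outcross yields only single-copy larvae.

A terminal appears green only if its neuron makes enough reporter. In third instars, one D shows essentially only aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10. HRP stains terminals regardless, so an outcross can yield normal RP2 counts from a neuron that was barely targeted. Treat that cross as aCC-only. It follows that testing RP2 requires D from both parents:

1. If U is on chromosome II, build U/U; D/D using double balancers. Cross it to D/D to obtain U/+; D/D larvae.
2. If U is on III, recombine it onto D in females, confirm every transgene, and cross the recombinant to D/D.
3. Follow any remaining balancers with Tubby or fluorescence. An unmarked backcross will not do, because with U unlinked only 1/2 × 1/2 = 1/4 of larvae have both U and two copies of D.
4. Give controls the same number of D copies as experimental larvae.
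5. Stain a pilot batch for GFP and HRP at the intended stage and temperature. Find RP2 posterior to aCC in the nerve cord, and record the fraction of hemisegments labeled on each muscle.
6. Confirm the manipulation in each neuron, and count only boutons traceable to it, since these muscles have several inputs.

The pilot matters because the dosage effect rests on qualitative imaging of one stock, and other labs' results are mixed. Doubling D also doubles the reporter, so a dark RP2 may still have weak Gal4 activity. A single copy can also act in both neurons in embryos and first instars.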